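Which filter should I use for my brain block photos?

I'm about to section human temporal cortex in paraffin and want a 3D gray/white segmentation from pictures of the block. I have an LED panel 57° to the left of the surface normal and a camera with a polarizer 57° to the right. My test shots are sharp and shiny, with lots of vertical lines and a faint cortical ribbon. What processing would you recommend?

Pictures like these arise when the camera catches the exact mirror reflection at Brewster's angle, where the wax finish probably swamps the tissue signal. Fix the lighting before filtering. Leave your camera and polarizer alone, lift the panel a few degrees, and tilt it down toward the block. Try several heights on one face, as there is no established setting. Choose the clearest cortex you can get before submerged tissue appears. Tolerate some lines, because going far enough to erase them reveals deeper anatomy. Recheck any thresholds afterward, since gray and white can swap brightness.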